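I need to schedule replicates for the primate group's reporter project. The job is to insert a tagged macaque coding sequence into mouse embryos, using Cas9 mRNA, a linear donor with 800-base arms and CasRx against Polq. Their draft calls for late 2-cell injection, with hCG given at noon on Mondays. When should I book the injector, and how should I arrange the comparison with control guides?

Every booking depends on that stage, and a stage chosen in one species can disappoint in another. With macaques in the project, I think of cynomolgus embryos, where knock-in appears best in zygotes and declines after cleavage, for reasons nobody has established.

But that concerns the species of the embryo. Only the inserted sequence is macaque here. The embryos are mouse, in which late 2-cell injection of these donors gives about twice the zygote rate and can be combined with Polq knockdown.

I'll keep the draft's timing and book Wednesdays from nine until noon, 45–48 hours after hCG. I'll reserve at least three rounds, split each collection between Polq and control guides, and compare positive blastocysts per injected embryo within collections.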